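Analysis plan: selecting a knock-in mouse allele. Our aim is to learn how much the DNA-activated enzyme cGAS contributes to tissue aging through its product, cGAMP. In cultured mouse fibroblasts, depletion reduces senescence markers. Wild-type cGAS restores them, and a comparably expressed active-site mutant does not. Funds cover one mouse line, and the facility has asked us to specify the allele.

Allele selection will await independent routes to inactivity, because the active-site substitution may also disturb folding or interactions, which the mouse would inherit. We will add single DNA-contact substitutions away from the active site and a fragment lacking the catalytic domain. At matched expression, we will compare cGAMP production with senescence rescue, checking rescuers for residual activity. Any verified inactive rescuer will argue against a cGAMP requirement and disqualify the original allele as a clean test. Uniform failure will support proceeding, with catalytic dependence treated as plausible but unproven.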